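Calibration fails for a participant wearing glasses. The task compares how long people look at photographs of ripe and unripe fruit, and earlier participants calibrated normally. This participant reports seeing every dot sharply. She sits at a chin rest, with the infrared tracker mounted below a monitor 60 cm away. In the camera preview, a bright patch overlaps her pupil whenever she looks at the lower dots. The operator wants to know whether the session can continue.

Treat this as an ordinary reflection from the glasses. In a Vive Pro Eye, a similar failure would first call for checking the rubber light-blocking flaps, which frames can push over the illuminators without spoiling the view. Here the tracker sits below a monitor, so there are no flaps to displace and no headset to warm. The bright patch points directly to glare.

1. Have the participant clean her glasses and seat them as she normally wears them.
2. Adjust the tracker's angle or the chin rest height slightly, within the manufacturer's limits, until the reflection moves off the pupil.
3. Ask her to look at each corner and along the bottom of the screen while you watch the preview.
4. Recalibrate, then validate at the positions where the fruit will appear.
5. If the glare persists, try her own contact lenses if she has them.

Continue if the errors are small enough to tell the photographs apart. Otherwise, apply the usual exclusion rule and record the reason.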